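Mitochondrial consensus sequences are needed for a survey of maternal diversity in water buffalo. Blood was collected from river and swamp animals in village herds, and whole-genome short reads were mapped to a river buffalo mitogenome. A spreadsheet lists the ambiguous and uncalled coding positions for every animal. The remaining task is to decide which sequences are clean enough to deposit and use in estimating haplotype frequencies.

The natural first move is to reject animals with counts above a common limit. To see why that fails, write each count as C = H + E + B, where H is true heteroplasmy, E reflects sample problems such as contamination, and B is the excess caused by distance from the reference.

Quality control is meant to detect large E. Here B is small for river mitochondria but can be large for swamp mitochondria, even with high depth, stringent mapping and a 15% allele threshold. One unproven explanation is that genuine reads drop out of divergent stretches, making nuclear copies more prominent. Cutting on C can thus discard sound swamp samples and distort haplotype frequencies.

It follows that B must shrink before any cut is made. Sort the animals with a coding-region tree, pick a gap-free reference near the base of each lineage, and map everyone to both. The difference between an animal's two counts estimates B.

Keep the matched alignments, then exclude mixed or missing counts above Q3 + 1.5 × IQR, using separate limits if the lineages' distributions still differ.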